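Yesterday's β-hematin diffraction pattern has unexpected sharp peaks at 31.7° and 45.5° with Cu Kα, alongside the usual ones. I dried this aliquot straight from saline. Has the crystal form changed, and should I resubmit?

Those peaks are almost certainly sodium chloride from the saline. Its two strongest reflections, (200) and (220), fall at about 31.7° and 45.5° with Cu Kα. If your usual β-hematin peaks are in their normal positions, there is no reason to think the crystal form has changed.

You can confirm this from the existing scan by looking for a weaker salt peak near 27.4° and, if you scanned far enough, another near 56.5°.

You don't need to resubmit just to establish identity. Label the salt peaks and use the pattern, since they lie clear of the main β-hematin reflections. If you want a clean pattern for publication or a purity estimate:

1. Resuspend the aliquot in about 1 mL of ultrapure water, spin at around 15,000 g for 10 minutes and discard the supernatant.
2. Repeat twice, then dry under vacuum or over desiccant.
3. Rerun with the same settings, and both peaks should be gone.

Avoid dosing by weight from the unwashed aliquot. Each milliliter of normal saline leaves 9 mg of salt, which could be much of the powder, so wash it first or measure its heme content.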